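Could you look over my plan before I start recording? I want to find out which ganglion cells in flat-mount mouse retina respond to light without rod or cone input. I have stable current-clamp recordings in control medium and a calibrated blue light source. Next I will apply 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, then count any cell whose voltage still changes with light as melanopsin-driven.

Add 1 μM ACET before you count anything. Your mixture can leave the OFF pathway partly working, probably through GluK1 kainate receptors on OFF bipolar cells. Light then withdraws residual excitation, so a ganglion cell may hyperpolarize throughout the step and burst afterward. ACET blocks GluK1 and largely removes this response.

1. Record in control medium, in L-AP4, after adding D-AP5 and DNQX, and after adding ACET.
2. At each stage, give 15-second steps from about 11 to 13.5 log photons/cm²/s.
3. Compare the lower voltage envelope in the last five seconds with baseline, and inspect offset separately.
4. Count a cell if it retains a slow depolarization that appears near 12 log photons/cm²/s, grows with intensity and takes many seconds to decay.

Evidence for the leak comes from one cell type, and results vary between labs. Population spike recordings may miss it, so check your own voltage traces before and after ACET. Keep some cells in the three drugs equally long to exclude slow wash-in.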